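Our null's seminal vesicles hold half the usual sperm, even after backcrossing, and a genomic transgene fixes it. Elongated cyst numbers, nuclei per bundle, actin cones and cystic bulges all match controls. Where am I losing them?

Most likely some cysts are failing to individualize, and you're losing them during coiling, when faulty sperm are culled at the testis base. Cones and bulges can look normal even when whole cysts fail, while the successful cysts still supply sperm.

Compare the bases by phase contrast and with ProtamineB-GFP, using virgin males of the same age. Tangled coils, scattered heads and extra debris would support culling, while intact sperm backed up at the exit suggest failed passage into the vesicle. Test individualization by TEM in several males per genotype, using mature cysts, since younger ones normally share cytoplasm. Score membrane enclosure and cytoplasm removal separately, as enclosed spermatids can retain excess cytoplasm.

If the base and TEM look normal, count vesicle sperm after one, three and seven days without females, along with waste bags. Equal cyst numbers can hide slower production, which would give fewer waste bags and slower filling. If the gap disappears in isolated males, it came from mating.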